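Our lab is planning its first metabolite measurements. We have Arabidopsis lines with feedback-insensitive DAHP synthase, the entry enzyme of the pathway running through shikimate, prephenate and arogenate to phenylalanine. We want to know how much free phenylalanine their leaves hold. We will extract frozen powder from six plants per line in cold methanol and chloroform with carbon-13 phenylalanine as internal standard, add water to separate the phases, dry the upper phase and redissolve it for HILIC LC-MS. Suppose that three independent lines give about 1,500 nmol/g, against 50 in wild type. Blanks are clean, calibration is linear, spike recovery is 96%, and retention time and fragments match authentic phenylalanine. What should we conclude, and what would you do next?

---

A thirtyfold rise in three independent lines is just what opening the pathway's entry ought to produce, and the analytical checks are good. Could it be an interfering compound? Matching retention and fragments make that unlikely. Ion suppression and extraction losses are covered by the labelled standard and recovery, and contamination by the blanks. So I believe the vial contains that much phenylalanine. What nobody has shown is that it was already phenylalanine in the leaf.

Protein breakdown could create some, but cold solvent should suppress that, and it has no obvious reason to favour the engineered lines. The precursors are more troubling. I know from this pathway's chemistry that arogenate is acid-labile, losing carbon dioxide and water to give phenylalanine itself, whereas prephenate gives phenylpyruvate. I also know that arogenate dehydratase is normally inhibited by phenylalanine. You have released feedback at the entrance while leaving it at the exit, so arogenate could pile up specifically in these plants.

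Would it survive your preparation? It should enter the upper phase along with the leaf's organic acids, and you describe no buffer. Drying concentrates those acids, and an acidic reconstitution solvent would add to the risk. The product would pass every identity check, spiked phenylalanine would still recover at 96%, and all three lines would agree. I cannot tell how much converts, but it could be a substantial share.

To find out, I would split the same frozen powders from the lines and wild type. Extract one portion cold in mildly alkaline buffered solvent, then run it promptly without drying, using neutral or alkaline chromatography. Deliberately acidify an aliquot of that extract, and run your original method alongside, all with the internal standard. If the protected extract reads lower and acid restores the phenylalanine, a labile precursor is contributing. If all three agree, your number stands.

For now, I think a real increase is likely, but 1,500 nmol/g is an upper estimate that may include arogenate. Do that comparison before reporting it as the leaf's free phenylalanine.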